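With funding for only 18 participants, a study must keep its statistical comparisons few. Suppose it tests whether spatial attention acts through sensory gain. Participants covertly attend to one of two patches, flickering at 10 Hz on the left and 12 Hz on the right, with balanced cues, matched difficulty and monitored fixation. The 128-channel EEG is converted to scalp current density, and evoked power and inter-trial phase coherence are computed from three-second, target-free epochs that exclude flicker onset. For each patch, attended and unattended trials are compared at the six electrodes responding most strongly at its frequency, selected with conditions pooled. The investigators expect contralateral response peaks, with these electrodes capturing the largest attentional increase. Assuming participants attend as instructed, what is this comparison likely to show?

Each patch is compared with itself, so tying frequency to side doesn't confound attention. Fixation is monitored, targets and onsets are excluded, and pooled selection with balanced cues favours neither condition. Three seconds gives me about 0.33 Hz resolution, easily separating the tags.

Both tags sit in the alpha band, though, and attention lowers alpha contralateral to the attended patch. Could that reverse the effect? Evoked power is computed after averaging trials, so alpha with random phase largely cancels, leaving about 1/N of its power for N trials. I therefore still expect the driven response to increase. Phase coherence should rise too, but either a stronger response or weaker background alpha would raise it, so it isn't independent evidence of gain.

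Next I need to consider what choosing the strongest electrodes selects for, besides good signal. It favours the generators most strongly driven by flicker, probably in early visual cortex. Attention generally modulates these proportionally less than later visual areas. The scalp response also sums sources with different orientations and phase lags, so enhancing one can add little at the overall peak and much more elsewhere. The response map and the attention map need only match if all sources scale together, and I have no reason to assume that.

Scalp current density makes this matter more. By sharpening the maps, it makes those six electrodes less sensitive to neighbouring and deeper generators. They could capture the driven peak well and catch only the edge of the attentional change. Medial sources can project across the midline, so the largest change needn't even be contralateral.

I therefore expect contralateral response peaks and a probably modest attentional increase in evoked power and coherence at the chosen electrodes, with the largest increase likely to lie elsewhere. With 18 participants, a weak result there would not rule out sensory gain. I would keep the planned comparison as a test at the response peak, and plot the whole-scalp attended-minus-unattended map descriptively, which costs no further tests.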